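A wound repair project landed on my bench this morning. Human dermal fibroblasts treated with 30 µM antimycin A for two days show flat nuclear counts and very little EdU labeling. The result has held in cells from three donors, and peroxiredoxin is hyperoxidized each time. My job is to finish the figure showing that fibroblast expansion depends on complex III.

The donors varied, but did the antimycin? In H9c2 cells, high-dose arrest can be peculiar to one lot of this fermentation product, with no telltale difference in hyperoxidation. Whether fibroblasts behave similarly is something I must test, since neither our generous dose nor our repeats answer it. I will put three lots from at least two vendors beside vehicle for each donor, and compare growth and oxygen consumption lot by lot. The claim needs agreement among them. If cells multiply under any lot while respiration stays blocked, inhibition alone cannot explain our arrest.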